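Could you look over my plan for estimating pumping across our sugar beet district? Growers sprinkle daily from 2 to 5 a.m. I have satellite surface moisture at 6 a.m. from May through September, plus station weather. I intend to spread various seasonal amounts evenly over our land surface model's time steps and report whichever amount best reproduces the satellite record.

Confine every candidate amount to 2–5 a.m. Evenly spread water can leave modeled soil persistently drier, beyond any effect of sampling hour, so the fit adds water. Just 0.01 cm³/cm³ can shift estimates by 20% or more, and you could overstate pumping by half despite excellent correlation.

Other groups report mixed results, so check first. Simulate both schedules with equal water, then vary the amount to find S = Δmoisture/Δirrigation. Divide the mean 6 a.m. moisture gap, pulsed minus even, by S. That approximates the excess your original plan would report.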